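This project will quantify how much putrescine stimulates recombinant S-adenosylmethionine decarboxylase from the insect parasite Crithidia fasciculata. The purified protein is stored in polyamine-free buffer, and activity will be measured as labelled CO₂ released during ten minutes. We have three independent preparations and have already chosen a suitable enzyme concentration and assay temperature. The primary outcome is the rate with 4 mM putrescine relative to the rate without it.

The outcome will be calculated only from enzyme whose activation has reached a plateau. The related Trypanosoma brucei enzyme reportedly becomes fully stimulated after two hours with putrescine at 37°C. If ours is similarly slow, an immediate assay would understate the effect despite the high activator concentration. We do not know whether this behaviour carries over, so a pilot will set the timing.

Enzyme will be held at assay temperature without substrate, with and without putrescine, for 0, 30, 60, 120 and 180 minutes. Warm substrate will then start each assay, with the putrescine concentration maintained.

If stimulated rates approach a plateau exponentially, we will fit v(t) = v∞ − (v∞ − v₀)exp(−kt), where t is the holding time, v₀ the starting rate and v∞ the plateau. Both arms will thereafter be preincubated for at least 3/k, which delivers 95% of the increase. We will omit the wait if activation is immediate, and shorten it if control activity decays, since that would inflate the ratio.

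We will report each preparation's blank-corrected ratio alongside the preincubation time.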